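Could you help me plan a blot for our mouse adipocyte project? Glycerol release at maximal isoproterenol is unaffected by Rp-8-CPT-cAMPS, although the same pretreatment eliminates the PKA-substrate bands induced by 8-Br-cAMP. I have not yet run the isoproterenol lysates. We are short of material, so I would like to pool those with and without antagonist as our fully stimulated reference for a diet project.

Keep them separate, because the antagonist has probably removed part of the isoproterenol-induced phosphorylation. Lipolysis can reach its ceiling with only a fraction of PKA active, while your antibody reports substrates throughout the cell. Pooling would probably weaken your reference.

Use isoproterenol alone as the standard. Run both lysates beside their unstimulated controls and compute inhibition as 1 − (rise with antagonist)/(rise without it). Expect a value between zero and one. This expectation comes from smooth muscle, so check it in adipocytes with parallel dose curves for glycerol and phosphorylation.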